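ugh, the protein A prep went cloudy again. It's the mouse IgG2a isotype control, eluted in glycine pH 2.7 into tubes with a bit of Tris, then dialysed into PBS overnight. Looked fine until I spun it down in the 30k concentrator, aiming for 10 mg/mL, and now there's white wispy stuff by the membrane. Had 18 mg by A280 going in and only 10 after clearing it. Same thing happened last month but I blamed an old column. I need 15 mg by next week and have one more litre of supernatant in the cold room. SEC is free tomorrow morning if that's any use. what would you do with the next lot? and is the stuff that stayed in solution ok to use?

It's most likely aggregating in the concentrator, where the layer against the membrane gets far above 10 mg/mL. Acid exposure may be priming it if that bit of Tris isn't enough. I'd stop at 2 to 3 mg/mL if your dosing volume allows.

The soluble 10 mg is probably fine, but take that SEC slot. Filter it at 0.22 microns, recheck the A280 and run a little. If it's at least 95% monomer and stays clear, use it. Otherwise, run the lot on a preparative column and keep the monomer. Check endotoxin too if it's going into mice, and write off the wisps.

For the next litre:

- Elute with 0.1 M citrate at pH 3.5, which is normally plenty for mouse IgG2a. Keep pH 2.7 for a separate strip.
- Test the neutralisation on plain buffer first. Start around 200 microlitres of 1 M Tris pH 9 per mL, adjust to reach about pH 7, and mix each fraction as it comes off.
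- Pool only the peak fractions for dialysis. Getting 18 mg into 4 or 5 mL could spare you the concentrator altogether.
- If you must concentrate, use five minute spins at about 2,000 g, mixing gently between them, and stop at the first haze.

Save a sample before concentrating for SEC. Aggregate already present points to the elution, while a clean trace points to concentration. If you really need 10 mg/mL, try a small aliquot first. If that clouds despite mixing, this clone probably dislikes PBS at that concentration, so try 20 mM histidine, 150 mM NaCl at pH 6, ideally matching your test antibody's buffer.

You only need another 5 mg or so, so even a repeat of this yield gets you to 20 mg before cleanup. Keep the lots separate at 4 degrees until both pass SEC.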